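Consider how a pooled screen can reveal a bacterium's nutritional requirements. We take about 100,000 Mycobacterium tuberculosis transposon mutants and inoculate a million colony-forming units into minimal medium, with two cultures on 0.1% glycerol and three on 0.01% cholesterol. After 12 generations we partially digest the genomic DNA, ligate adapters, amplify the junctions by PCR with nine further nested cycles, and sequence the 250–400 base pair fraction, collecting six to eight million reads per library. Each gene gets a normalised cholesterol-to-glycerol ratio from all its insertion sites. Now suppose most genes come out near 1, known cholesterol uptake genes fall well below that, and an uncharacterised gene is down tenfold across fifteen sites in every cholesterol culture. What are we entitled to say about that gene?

Each insertion gives us a junction sequence that identifies one mutant, and its share of the reads falls when that mutant grows more slowly than the pool. We might wonder how faithfully reads track cells, since digestion, size selection and PCR all favour some junctions over others. However, we compare each junction with itself in the two media. Its sequence and neighbouring restriction sites are the same in both, so its recovery bias largely cancels in the ratio.

Random amplification noise, or the luck of inoculating only about ten cells per mutant, could still distort an individual site. To mislead us here, it would have to push fifteen separate insertions in the same direction in all three cholesterol cultures, which is not plausible. The ratios near 1 for most genes and the depletion of known uptake mutants confirm that the comparison is working.

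We can therefore say that disrupting this gene impairs growth on cholesterol relative to glycerol. A tenfold depletion corresponds to about 3.3 lost doublings, so if the mutants keep pace on glycerol, they complete roughly nine doublings on cholesterol while the pool completes twelve. That is a substantial defect, though short of a complete block. We are entitled to list the gene as needed for normal growth on cholesterol, and to go on to ask whether it serves uptake, breakdown or the handling of breakdown products.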